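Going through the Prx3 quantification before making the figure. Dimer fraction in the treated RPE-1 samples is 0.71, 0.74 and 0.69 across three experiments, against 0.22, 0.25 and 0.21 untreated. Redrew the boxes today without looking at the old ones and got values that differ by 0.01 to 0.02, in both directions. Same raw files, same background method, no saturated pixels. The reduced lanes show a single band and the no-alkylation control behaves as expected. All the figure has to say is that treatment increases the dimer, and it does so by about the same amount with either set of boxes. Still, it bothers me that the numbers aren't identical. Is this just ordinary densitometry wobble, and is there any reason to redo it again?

Yes, this is ordinary densitometry wobble, and there's no reason to redo it. Moving a box slightly changes how much band edge and background it includes, so identical numbers would be the surprise. Differences of 0.01 to 0.02 in both directions give no hint of bias, and they're tiny beside an increase of about 0.49, from a mean of 0.23 to 0.71. The controls behave and nothing is saturated, so the conclusion stands.

Keep the original measurements, save the boxes with the raw files, and note that a second quantification agreed within 0.02. The redraw is only a check, so n stays at three. For the figure, plot the three paired experiments as individual points on a 0 to 1 axis beside a representative blot, and define the fraction in the legend as dimer divided by dimer plus monomer. Time to make the figure.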